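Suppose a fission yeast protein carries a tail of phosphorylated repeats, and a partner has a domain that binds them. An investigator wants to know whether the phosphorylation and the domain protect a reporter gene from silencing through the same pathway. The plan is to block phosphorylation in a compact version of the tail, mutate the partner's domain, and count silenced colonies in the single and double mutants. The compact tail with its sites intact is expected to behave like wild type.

A shortened tail is a third mutation, even when its control looks normal. With Spt5-T1A and tagged Prf1-R227A, shortening turns apparent epistasis into strong synergy, so other repeat proteins warrant a check. Substitute every repeat of a native-length array at the endogenous locus. Score wild type, both single mutants and the double together, pairing any tagged wild-type partner with each array allele. For single-mutant frequencies a and b with negligible background, independence predicts a + b − ab, while epistasis predicts about max(a, b). Base the pathway assignment on the native-length strains.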